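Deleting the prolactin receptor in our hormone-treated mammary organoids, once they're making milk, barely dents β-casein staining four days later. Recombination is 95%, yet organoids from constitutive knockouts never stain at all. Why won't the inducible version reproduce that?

Most likely you're staining casein made before the receptor was lost. Organoids have no outlet for milk, so it can sit in the lumen for days after synthesis stops. Constitutive knockouts never make any, so they have nothing to clear. Recombination and receptor turnover also use up part of your four days.

The quickest test is Csn2 qPCR alongside phospho-STAT5 staining in deleted and control organoids at days 0, 2 and 4. Include intronic primers on DNase-treated RNA, because mature casein mRNA is itself long-lived under lactogenic hormones. Also withdraw prolactin from some undeleted organoids to show how fast staining can fade once the signal stops. If nuclear phospho-STAT5 and nascent transcript collapse while protein remains, especially in the lumen, your knockout works.

If phospho-STAT5 persists broadly, leftover receptor is the next suspect, so extend the chase to seven to ten days. If it persists in patches that also have strong cytoplasmic casein, those cells probably escaped deletion, although at 95% they should be a minority. If phospho-STAT5 is gone but transcription continues, maintenance may depend less on prolactin than initiation does, but I'd consider that last.

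To reproduce the constitutive result, reverse the order. Delete in growth medium, allow three to four days after washout, then add lactogenic hormones for your usual period. Treat Cre-negative organoids identically. I'd expect little or no casein in the knockouts.

If your question is whether established milk production needs the receptor, keep your present order and measure new synthesis, using nascent Csn2 or a short metabolic label followed by casein immunoprecipitation. Breaking the organoids open and washing them can release stored milk, but it also disturbs differentiation, so do the same to controls.

Before setting up anything new, reimage your existing slides below saturation and score cytoplasm and lumen separately. A bright lumen can hide a substantial drop inside the cells.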